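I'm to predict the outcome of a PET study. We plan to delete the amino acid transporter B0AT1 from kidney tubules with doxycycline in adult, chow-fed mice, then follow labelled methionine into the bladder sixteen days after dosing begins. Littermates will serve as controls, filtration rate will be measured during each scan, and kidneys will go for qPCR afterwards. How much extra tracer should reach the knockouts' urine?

Most people would ask about anaesthesia changing filtration, but we measure that in every scan and can correct for it.

What catches my attention is that "knockout" is being read as "no activity" without anyone measuring the molecule that does the work. An abundant component can be substantially reduced and still deliver much of its effect. Fibroblasts immortalised with large T are routinely described as lacking p53, the damage-response regulator, yet heavy, lasting DNA damage still raises its target genes, probably because the protein is present and only partly held back.

Our tubule cells could likewise still hold B0AT1, made before the gene was cut. It would retrieve tracer, leave the bladder dimmer than a true null's, and lead us to underrate the transporter. I can't give a size without knowing its turnover. But LAT4, in the same cells, survives its transcript by weeks: cortical loss is around 30% at two weeks and 90% at five after a booster.

I'll ask to scan at about five weeks, with doxycycline on days 0–10 and 28–30. Pilot membrane blots at two, four and five weeks, keeping cortex apart from medulla, should tell us whether B0AT1 also lingers. I'll aim for 90% cortical depletion and verify it in the scanned mice. Since any remaining B0AT1 may hide more of the defect in a lightly loaded kidney, I'll include both 18% and 40% casein groups, matched for calories, from day 28.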